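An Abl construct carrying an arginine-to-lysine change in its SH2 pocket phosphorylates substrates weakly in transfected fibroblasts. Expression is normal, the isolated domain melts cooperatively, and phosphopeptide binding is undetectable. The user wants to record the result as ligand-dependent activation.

**Possible cause:** The substitution itself may alter the SH2 surface that activates the kinase, which melting curves cannot exclude. Evidence for this is limited, so check.

**Action:** Overlay assigned ¹H-¹⁵N HSQC spectra of ligand-free wild-type and mutant domains acquired under matched conditions. Locate vanished peaks, and those shifted about two standard deviations beyond background, on the active Abl structure.

**Interpretation:** Pocket-only changes support the ligand explanation. Changes at the kinase interface make the construct ambiguous, although they do not prove damage. Put another substitution through the same check.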